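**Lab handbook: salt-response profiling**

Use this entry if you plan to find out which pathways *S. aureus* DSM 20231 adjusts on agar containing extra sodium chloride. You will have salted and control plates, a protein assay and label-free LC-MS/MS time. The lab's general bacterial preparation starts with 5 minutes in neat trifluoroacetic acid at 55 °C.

Acid lysis of this plate-grown strain yields about one third as many identified peptides as bead-beating, despite effective killing and unremarkable protein readings.

1. Replace the acid workflow, because pathway analysis depends on coverage.
2. Heat washed cells in 2% SDS (95 °C, 10 minutes) to denature proteins.
3. Disrupt them with 0.1 mm silica beads (three 45-second bursts, 6.5 m/s, 90-second rests).
4. Remove debris (10,000 × g, 5 minutes), and plate to confirm inactivation.
5. Digest both groups on SP3 beads, which generally reduces missed cleavages.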